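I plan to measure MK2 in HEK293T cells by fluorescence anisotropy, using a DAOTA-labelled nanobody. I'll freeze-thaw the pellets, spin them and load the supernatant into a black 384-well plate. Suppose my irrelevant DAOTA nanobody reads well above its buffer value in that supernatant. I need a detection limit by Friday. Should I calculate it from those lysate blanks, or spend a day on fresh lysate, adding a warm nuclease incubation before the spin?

Most people would accept the spun blanks, but that mistakes removable background for the assay's floor. In this lysate, background stays high after spinning, probably from soluble DNA and RNA, and the warm nuclease step lowers it.

I'll lyse in PBS with 5 mM MgCl2, Triton X-100 and protease inhibitors, add 2 µL UltraNuclease per 10^7 cells, incubate for 1.5 hours at 37 °C, then spin. Warming itself may contribute, so I'll include iced and enzyme-free warm portions. My limit will come from treated, target-free lysate at the samples' concentration.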